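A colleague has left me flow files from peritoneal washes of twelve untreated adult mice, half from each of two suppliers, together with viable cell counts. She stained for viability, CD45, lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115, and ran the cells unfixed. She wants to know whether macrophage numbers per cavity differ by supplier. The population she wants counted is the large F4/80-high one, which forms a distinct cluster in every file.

My first thought is whether this surface panel is enough. It would fall short if I had to separate small macrophages from conventional dendritic cells. Among F4/80-low MHCII+ cells, those with both CD115 and CD11c are of mixed lineage, and it takes intracellular RELMα to apportion them because CD64 and CD206 cannot.

But she wants the F4/80-high cells, and they separate clearly. The mixed subset lies outside that gate, so however it is assigned, her number stays the same. Ordinary surface gating is right, and I have no reason to ask for new samples. RELMα would not define these macrophages anyway, since only a few express it.

I will proceed as usual:

1. I will check compensation and acquisition stability, then exclude debris and doublets, making sure that the scatter gate keeps large cells.
2. I will select live CD45+ cells and remove the lineage-positive ones. I need to confirm that Siglec-F is in the dump, because eosinophils carry some F4/80, and that macrophage autofluorescence is not pushing my cells out with them.
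3. I will draw the gate around the F4/80-high CD11b-high cluster, using the same criteria for both suppliers.
4. I will back-gate to confirm that these are large cells, mostly low for MHCII. CD115 is a useful supporting marker, although it can fade if samples warm up.
5. For each mouse, I will divide the gated events by all live singlet events and multiply by the viable cell count of the wash.
6. I will compare suppliers with the mouse as the unit, showing individual values and the difference with its confidence interval, and flag any bloody or poorly recovered washes.

I will label the result "F4/80-high peritoneal macrophages per lavage" so that it is clear what was counted. The files she gave me are sufficient to answer her question.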